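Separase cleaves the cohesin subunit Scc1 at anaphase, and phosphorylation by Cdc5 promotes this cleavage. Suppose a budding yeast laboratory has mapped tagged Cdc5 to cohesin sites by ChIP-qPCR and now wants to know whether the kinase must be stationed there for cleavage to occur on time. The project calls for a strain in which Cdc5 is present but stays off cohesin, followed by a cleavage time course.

Most people would first mutate the polo-box phosphate pincer, H641A/K643M, which cripples phosphopeptide binding in vitro. In cells, however, roughly 50–70% of the cohesin-site signal remains, although recruitment depends almost entirely on the polo-box and Scc1's phosphorylatable serines. Timely cleavage in that strain could not show that docking is unnecessary.

Alter the peptide-binding cleft instead, using W517F/V518A/L530A or W517F/H641A/K643M. The former cannot support growth, so keep a repressible wild-type copy and shut it off in G1. Confirm normal protein levels and near-background ChIP signal before timing cleavage.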